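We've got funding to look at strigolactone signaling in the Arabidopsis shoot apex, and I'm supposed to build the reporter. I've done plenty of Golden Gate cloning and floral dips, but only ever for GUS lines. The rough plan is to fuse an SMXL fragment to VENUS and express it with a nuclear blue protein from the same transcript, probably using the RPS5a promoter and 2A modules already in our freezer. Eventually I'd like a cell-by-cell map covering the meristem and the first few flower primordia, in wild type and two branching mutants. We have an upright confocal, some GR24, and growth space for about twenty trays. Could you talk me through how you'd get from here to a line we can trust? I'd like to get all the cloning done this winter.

Your design is sensible. The main risk is that the meristem has too little D14 receptor to respond, so test that early.

1. Start from the SMXL6 D2 domain, as in the Strigo-D2 sensor. Build RPS5a driving D2-VENUS-2A-TagBFP, with a nuclear localization signal on each protein. Request Strigo-D2 seed as a benchmark.
2. In parallel, clone a nondegradable control with the equivalent of the rice d53 mutation, plus a degron-free version in case the first is silenced in the meristem. They reveal ratio patterns unrelated to strigolactone: RPS5a-driven VENUS-2A-TagBFP reads lower at the inflorescence meristem center even without a degron, which can mimic high stem-cell signaling. Full-length SMXL7 is a useful backup sensor, though more likely to alter branching.
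3. Sequence everything, then check nuclear signal in both channels by infiltrating Nicotiana benthamiana. Sow plants for dipping meanwhile.
4. Dip Col-0 and select 20 to 30 T1s per construct. Seed coat selection saves space but should be red to avoid your channels. Unlike with GUS, you can screen the apices live, keeping side shoots for seed.
5. Keep about three independent lines per construct with 3:1 T2 segregation, even blue signal and normal branching. Confirm 2A cleavage on an anti-GFP western, and recheck meristem expression in the generation you will image.
6. Treat T2 roots, then dissected apices, with 1 to 5 µM GR24 or solvent, imaging over about six hours. The ratio should fall in the sensor but not the control. Use GR24 5DS if possible, since racemic GR24 also activates KAI2.
7. Cross your best lines into the mutants so you compare the same insertion. A biosynthesis mutant such as max4 should still respond to GR24, whereas d14 should not. Include d14 even if it isn't one of your two.
8. Image homozygous lines with a 40x dipping objective, using sequential 514 and 405 nm excitation. Segment nuclei on blue and compare background-subtracted ratios within each cell layer, across about ten apices per genotype. Image the control identically and show its map alongside. Claim higher central signaling only if the sensor's center/periphery ratio is clearly below the control's.

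Allow roughly a year from dipping to mutant maps, staggering generations to fit your trays. If roots respond but apices don't, try adding D14 expression, remembering that you would then be mapping hormone availability more than native signaling.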